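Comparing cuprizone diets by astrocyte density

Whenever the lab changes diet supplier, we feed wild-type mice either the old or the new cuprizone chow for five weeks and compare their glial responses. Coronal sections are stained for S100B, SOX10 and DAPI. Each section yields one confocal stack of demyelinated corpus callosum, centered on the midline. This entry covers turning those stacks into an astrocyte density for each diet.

1. Confirm where the stacks were taken. S100B counts become unreliable in the lateral corpus callosum, where about a third of astrocytes can go unstained. Ours come from the demyelinated midline, where nearly every GFAP-positive cell carries S100B, so use the routine S100B count.

2. Segment DAPI nuclei in three dimensions and score each for S100B. The protein fills the nucleus and soma, which makes automated assignment straightforward.

3. Remove SOX10-positive cells. Some oligodendroglia also contain S100B and would inflate the result.

4. Have someone blind to diet count a few stacks from both groups by hand. This catches merged nuclei and poorly set thresholds. If the software cannot match those counts, score the series manually.

5. Divide the accepted cells by the imaged tissue volume and average within each mouse. The animal is the replicate, because its sections are not independent.

6. Compare diets and record the outcome as S100B-positive, SOX10-negative astrocytes per cubic millimeter at the midline. That label tells later readers exactly which cells and location were measured.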